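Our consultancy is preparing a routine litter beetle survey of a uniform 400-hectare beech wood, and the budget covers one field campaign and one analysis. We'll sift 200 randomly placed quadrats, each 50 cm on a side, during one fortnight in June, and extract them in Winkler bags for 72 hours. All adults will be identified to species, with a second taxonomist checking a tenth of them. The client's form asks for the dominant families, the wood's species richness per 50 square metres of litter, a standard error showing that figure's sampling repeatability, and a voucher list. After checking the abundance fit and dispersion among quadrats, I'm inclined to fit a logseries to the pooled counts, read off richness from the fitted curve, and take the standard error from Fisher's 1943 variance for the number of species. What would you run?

Your 200 quadrats total exactly 50 square metres, so no extrapolation is needed. A logseries fitted from the total individuals and species will return your observed richness at that area. The model's real job is to supply the standard error.

Fisher's variance describes repeated samples from one community whose species keep their underlying abundances, with individuals caught independently. The first condition is just what the client means by repeatability. For a large catch the variance is about alpha times the natural log of two, so an alpha of 20 gives a standard error near 3.7 species. That can look suspiciously small, but larger formulas that let the community itself vary answer a different question.

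Independence is less secure, because litter beetles clump. However, richness varies between repeat surveys through the rare species that might be caught or missed, and clumping among common ones hardly matters. With 200 small quadrats scattered over 400 uniform hectares, I expect most rare species to arrive as isolated individuals. There is some risk that they won't, but your planned fit and dispersion checks should reveal it.

Resampling quadrats isn't automatically safer. A bootstrap can lose observed species but never gain unseen ones, and would tend to understate this error, while a jackknife would tend to overstate it. Richness estimators such as Chao's target the wood's total, which the form doesn't request. Incomplete Winkler extraction and June timing define what is being counted, and would apply equally to a repeat survey.

I would run what you propose, including the checks, and use Fisher's standard error provided the rare species show no marked misfit or clumping. Give the figure as adult species extracted per 50 square metres of randomly placed June quadrats, with dominant families from the pooled counts and the voucher list alongside.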